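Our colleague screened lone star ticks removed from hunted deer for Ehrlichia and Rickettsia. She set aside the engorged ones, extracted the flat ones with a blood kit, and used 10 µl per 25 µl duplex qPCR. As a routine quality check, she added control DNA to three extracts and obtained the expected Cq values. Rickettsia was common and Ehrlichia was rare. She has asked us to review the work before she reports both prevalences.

Most of us would do as she did, spiking a few extracts and looking for a Cq delay. That check can easily pass when inhibition is present, because it tends to be all or nothing in ticks removed from hosts. If a quarter of extracts failed, three picked at random would all look fine about four times in ten. Excluding engorged specimens does not protect her, since flat ticks that have attached can also inhibit after kit purification. Nor does Rickettsia amplification vouch for Ehrlichia, as targets sharing a well can differ in susceptibility.

We recommend spiking both targets into reactions with 40–50 negative deer-tick extracts from this collection, each at 2, 5 and 10 µl, with a spike-only reference. She should record how many extracts lose each target and adopt a volume at which none do, probably 2 µl or less. Every negative result, including Ehrlichia negatives in Rickettsia-positive ticks, then needs repeating in duplicate at that volume.

The evidence comes from Ixodes and varies among laboratories, so this panel will also show whether her species is affected.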